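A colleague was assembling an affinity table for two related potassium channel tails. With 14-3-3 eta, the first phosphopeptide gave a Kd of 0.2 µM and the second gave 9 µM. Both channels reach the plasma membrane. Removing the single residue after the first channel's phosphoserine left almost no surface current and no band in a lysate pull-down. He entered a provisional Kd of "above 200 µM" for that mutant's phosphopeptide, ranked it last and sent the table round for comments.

It is customary to carry a cellular null straight into the affinity column, but doing so charges the whole defect to binding. Occupancy is approximately f × P/(Kd + P), with f the phosphorylated fraction and P the excess 14-3-3 concentration. This deletion can also lower f, a handicap that synthetic phosphopeptide escapes.

He should scale the parent's 0.2 µM by about 3 to 25 and enter 0.6 to 5 µM. That provisionally puts the mutant second, ahead of the functional 9 µM tail. Evidence for the factor is narrow, so he should verify it with 10 nM labelled peptide and 1 nM to 100 µM eta, including an unphosphorylated control and fitting signal = baseline + amplitude × P/(Kd + P).

The table also needs a phosphorylation column. Short kinase reactions and phosphate-affinity gels of cell samples, with phosphatase-treated and serine-to-alanine controls, would fill it. If the revised ranking holds, he should investigate poor phosphorylation and COPI retrieval as reasons for the missing current.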